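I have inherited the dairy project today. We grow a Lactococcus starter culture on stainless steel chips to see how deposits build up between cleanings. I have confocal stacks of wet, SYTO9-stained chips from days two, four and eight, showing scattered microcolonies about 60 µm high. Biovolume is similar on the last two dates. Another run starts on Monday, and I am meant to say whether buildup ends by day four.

These numbers arise when dye diffuses inward and software counts whatever glows. If only a microcolony's skin stains, cells could multiply severalfold unseen. That can happen in sparse water biofilms, and I need to check whether it does here.

I will look for dark cores in XZ and YZ sections of the biggest microcolonies. Next run, I will image half of each chip and sonicate and scrape the remainder for cell counts and ATP per area. If those rise while cores stay dark, they set my trend, and biovolume becomes a minimum.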